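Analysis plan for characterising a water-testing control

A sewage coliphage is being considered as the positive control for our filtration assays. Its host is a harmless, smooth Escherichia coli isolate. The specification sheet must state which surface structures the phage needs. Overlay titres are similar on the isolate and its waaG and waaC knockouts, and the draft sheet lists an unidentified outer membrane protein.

**Rationale.** Both knockouts lack O-antigen as well as core sugars. Newly uncovered proteins could support plaques even if the intact isolate cannot be infected without its core. How often this happens is unknown, so we will test it directly.

**Decisive strain.** We will determine the isolate's core type and delete a side-branch transferase. Salmonella Typhimurium's waaB is the model, but E. coli cores differ. A silver-stained gel must show a normal O-antigen ladder. We will also build a complemented derivative and a rough ΔwaaL control.

**Measurements.** All strains, including sensitive ones, will receive 0.01 phage per cell for 20 minutes, with timing adjusted from a wild-type time course. After pelleting, the fraction bound equals 1 − (supernatant titre / cell-free control titre). Plating titres on smooth derivatives will be divided by the wild-type titre, and those on truncations by the ΔwaaL titre.

**Decision rules.** The sheet will list the branch sugar as required if its loss blocks infection and complementation rescues it, regardless of the knockouts. If infection persists, only that sugar will be called dispensable. Weak binding with normal plaques on a truncation will suggest that the core assists attachment to rough cells.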